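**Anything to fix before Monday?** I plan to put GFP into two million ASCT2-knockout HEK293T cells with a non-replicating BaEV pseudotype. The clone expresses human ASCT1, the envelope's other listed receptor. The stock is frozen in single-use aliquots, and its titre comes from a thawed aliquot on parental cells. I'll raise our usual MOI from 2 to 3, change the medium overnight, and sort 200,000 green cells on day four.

**Best answer.** Most people would ask about losses on freezing, but a titre from a thawed aliquot already includes those.

I'd look instead at where your dose was calibrated. A working number absorbs the properties of whatever it was established on, so it predicts that a different subject will respond like the original. A warming chamber set to give C57BL/6J mice a fever-range temperature overheats C58/J mice, possibly because they are hyperactive. The setting was partly a fact about the first strain.

Likewise, your titre is partly a fact about parental cells and their best receptor, ASCT2. Your clone lacks it, so the forecast will run high, and you risk a sorting session with almost nothing to collect.

The size of the drop is peculiar to this envelope. Human ASCT1 supports strong BaEV-driven cell fusion but very little vector entry. At MOI 3, expect roughly 0.05–0.3% positives, against over 75% with ASCT2. That is a few thousand cells per two million, and your extra vector cannot bridge a thousandfold gap in effective titre.

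So it isn't ready. If you just need green cells, repackage with VSV-G. If BaEV is essential, pilot several doses on this clone beside parental cells and a receptor-free background control, counting about 100 positives per dose. Then divide 200,000 by the product of the net positive fraction and your sort recovery to see how many cells you must sort.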